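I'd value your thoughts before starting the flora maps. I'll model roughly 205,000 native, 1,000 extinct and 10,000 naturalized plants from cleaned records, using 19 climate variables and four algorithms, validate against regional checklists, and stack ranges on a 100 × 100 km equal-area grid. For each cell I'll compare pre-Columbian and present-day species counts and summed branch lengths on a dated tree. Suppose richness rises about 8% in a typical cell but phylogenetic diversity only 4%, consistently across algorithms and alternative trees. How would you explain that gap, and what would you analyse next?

Records become ranges, ranges become cell lists, and lists become branch totals. At the first step, poorly recorded extinct plants may drop out and naturalized ranges may be overpredicted. Either could inflate gains, but checklist validation limits overprediction, and both metrics use the same lists, so these errors are unlikely to create the gap.

Gridding then discards local losses whenever a species survives elsewhere in the cell. Cell size could shift both percentages, but both periods share one grid, and shared ancestry dampens phylogenetic gains at any plausible grain. The result holds as a regional statement.

At the tree, each newcomer adds one whole species but only the branch length not already represented. Deep branches count once, and most naturalized plants join families already present. If phylogenetic diversity scales roughly as richness to the power 0.5 to 0.7, an 8% gain yields about 4 to 5.5%.

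The gap is therefore credible and expected: introductions outnumber losses and mostly add short branches to existing lineages. Next, partition each cell's change into branches gained and lost, and compare these with equal numbers of random additions from a climatically suitable pool and random native losses. That tests whether newcomers are unusually redundant. Then measure taxonomic and phylogenetic turnover between cells to test for homogenization.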